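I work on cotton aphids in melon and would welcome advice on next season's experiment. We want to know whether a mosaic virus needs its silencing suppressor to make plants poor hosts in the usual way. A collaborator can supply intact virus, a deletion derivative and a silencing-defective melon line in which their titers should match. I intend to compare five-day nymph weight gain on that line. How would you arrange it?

An aphid that eats little and one that eats plenty but fares badly can weigh the same. This happens with Myzus persicae and cucumber mosaic virus Fny in silencing-deficient Arabidopsis, where both virus forms depress growth but only the suppressor deletion preserves normal feeding deterrence. Melon may differ, so build in the check.

Plant normal and defective melon at once, divide each among mock, intact and deletion inoculations, and test whether the titers really match.

For every group, weigh 24 or more day-old nymphs at the start and on day five, and calculate the daily gain in ln weight. Afterward, shift them to healthy normal melon and see whether they regain the growth rate of aphids shifted from their own line's mocks.

Alongside this, obtain electrical penetration graphs from roughly 15 adults per group for 12 hours. Score phloem ingestion against mocks in total, early and late.

Let intact virus in normal melon define the usual response. Call the suppressor dispensable in the defective line only if the deletion reproduces that response in growth, feeding and recovery.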